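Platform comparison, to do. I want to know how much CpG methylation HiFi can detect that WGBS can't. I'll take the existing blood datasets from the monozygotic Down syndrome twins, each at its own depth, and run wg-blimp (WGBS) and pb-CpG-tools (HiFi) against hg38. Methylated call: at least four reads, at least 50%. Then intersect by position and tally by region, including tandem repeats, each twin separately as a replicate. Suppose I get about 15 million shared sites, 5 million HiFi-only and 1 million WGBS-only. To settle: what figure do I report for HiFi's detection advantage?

The tempting figure is 5 million extra sites, or a net 4 million, which is 25% more than WGBS. Suppose that turned out wrong even though both twins agreed. The step to suspect is the intersection, because absence from the WGBS methylated list can mean that a site was unmappable, had fewer than four reads, or was well covered but read below 50%. Only the first clearly shows something WGBS can't detect. Both twins share the same workflows, so they would reproduce the same bias.

Depth is likely to matter a lot. As a rough illustration, even ideal random coverage averaging sixfold leaves about 15% of sites below four reads, and bisulfite coverage is more uneven than that. Among 20 million methylated sites, this would be 3 million, most of your gap. Check strand handling too: pb-CpG-tools normally pools both strands, and any unmerged WGBS output would face the cutoff at half the depth. HiFi should have a real advantage in repeats, but these totals don't isolate it.

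The 50% threshold adds discordance where methylation is intermediate, especially when comparing a HiFi model score with a fraction from a few reads. That is probably a smaller contribution, but it represents disagreement about a measured site and shouldn't count as extra detection.

I wouldn't report a platform advantage from these counts. You can say that HiFi called 25% more methylated sites in these datasets at their respective depths. For the figure you want, merge strands consistently, downsample to matched usable depth within each twin, and call again. Split the platform-only sites into those inadequately covered by the other method and those covered but below 50%. Report the coverage-based gain in both directions, by region and at several depths. I expect a smaller advantage concentrated in repeats and other poorly mappable sequence, but its size needs that reanalysis.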